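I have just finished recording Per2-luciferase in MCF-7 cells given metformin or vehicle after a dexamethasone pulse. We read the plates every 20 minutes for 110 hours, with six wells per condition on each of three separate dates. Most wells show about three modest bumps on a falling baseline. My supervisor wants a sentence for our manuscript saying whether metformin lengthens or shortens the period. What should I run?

Ordinarily you would pick one period readout and quote its p-value, but with three modest bumps, troughs might show significant shortening while falling crossings show significant lengthening. Changing bump shape can bias every well alike, so replication will not rescue you.

Despike, drop the first 12 hours, subtract a centered 24-hour running mean and apply three-hour smoothing. Work with hours 24 to 96, and report how many wells per condition are rhythmic.

The essential step is to measure each well five ways: by damped cosine fit and by the average interval between peaks, troughs, rising mean-crossings and falling mean-crossings. Never pool these. Test metformin against vehicle for each, with 10,000 permutations within dates and Bonferroni correction.

Show all five differences and let their pattern determine your sentence. Matching signs justify a direction and range, while a lone effect is tentative. For significant opposing effects, write, "No consistent period change could be established because the direction depended on the estimator." None is proven most accurate, so seek confirmation with a Bmal1 reporter.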